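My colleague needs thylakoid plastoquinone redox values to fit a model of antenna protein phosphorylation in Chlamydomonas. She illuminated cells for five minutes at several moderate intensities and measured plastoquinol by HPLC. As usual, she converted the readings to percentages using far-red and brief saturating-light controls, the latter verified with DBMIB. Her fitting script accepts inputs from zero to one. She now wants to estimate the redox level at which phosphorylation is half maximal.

The fit should wait, because its horizontal axis is not a literal thylakoid redox percentage. Brief saturating light reaches about half of total plastoquinone (PQ), while five minutes of moderate light can reduce around two-thirds, probably through exchange with stores. DBMIB agreement does not make the brief control an upper limit. Forcing inputs below one could merge distinct samples and shift the fitted midpoint, and exchange could affect the lower readings too.

She should rebuild the axis as follows.

1. Confirm that 10–15 million cells were illuminated on each glass-fiber filter and ground in dry-ice-cold ethyl acetate under the treatment light. Keep treatment durations equal.
2. Confirm the references for this strain and growth condition. The reduced one needs 30 seconds of white light at 2,000 µmol photons m⁻² s⁻¹, checked with 5 µM DBMIB added a minute earlier. The oxidized one needs ten minutes above 700 nm at 50 µmol m⁻² s⁻¹, checked with 20 µM DCMU.
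3. Obtain F, the reduced fraction of total PQ, by dividing each untreated plastoquinol signal by that of a matching aliquot reduced with 5 mM NaBH₄.
4. Plot phosphorylation against F, stating both references and the spectrum, intensity and duration.
5. Show 100 × (F − F_ox)/(F_red − F_ox) only as a secondary, uncapped index. Propagate reference errors through its small denominator, roughly 0.3.
6. Check the references against two-hour dark incubations, aerated for the low end and anoxic for the high end. Fluorescence qL is unsuitable because it can remain near one when PQ is strongly reduced.
7. If samples overshoot, follow F and total PQ per cell over time to test for recruitment or synthesis, since exchange is unproven.

She can then quote the fraction of total PQ reduced at half-maximal phosphorylation under these conditions. These data alone cannot give the corresponding threshold inside the thylakoid.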